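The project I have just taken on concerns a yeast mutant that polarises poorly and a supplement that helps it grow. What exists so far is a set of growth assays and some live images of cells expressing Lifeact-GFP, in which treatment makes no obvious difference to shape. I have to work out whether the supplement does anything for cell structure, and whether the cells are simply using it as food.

Before anything else, I must compare the mutant's shape with and without Lifeact-GFP. The probe influences actin dynamics and can relieve a shape defect by itself. If it has, the existing pictures compare two partly rescued populations and may understate the treatment effect. Neither similar growth nor leftover patch defects would show that it is harmless.

I'll set up tagged and untagged versions of both mutant and wild type, and split each between supplement and control. I need growth readings from those very cultures, since a benefit on plates may not carry over to liquid. Starting with untagged samples, I'll use calcofluor to record width at the septum, then septum curvature, number and brightness as separate measures.

My spreadsheet will have one row per biological replicate. Column A is control width minus supplemented width for the untagged mutant, and column B is the same for the tagged one. A − B is the masked rescue, reported with a confidence interval across rows. If the probe moves either the control width or the response, my conclusions will rest on untagged cells, with actin seen by phalloidin.

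For the food question, I'll knock out an enzyme that breaks the supplement down and follow growth along a twofold dilution series. Cells living off the products should need more. Cells responding to the whole molecule may be rescued more strongly. An unmoved curve is uninformative, because other breakdown routes could be enough.

That knockout may also reveal a shape response, so I'll redo the imaging at a dose that works, keeping unsupplemented double mutants to catch any effect of the deletion. Then I'll feed the products directly and, in another strain, remove the importer. If the whole molecule works internally, the products should do little and importer loss should end the rescue.

All this rests on thin evidence from one fission yeast mutant. Better growth in untagged cells that remain just as misshapen would rule out the probe as my explanation.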